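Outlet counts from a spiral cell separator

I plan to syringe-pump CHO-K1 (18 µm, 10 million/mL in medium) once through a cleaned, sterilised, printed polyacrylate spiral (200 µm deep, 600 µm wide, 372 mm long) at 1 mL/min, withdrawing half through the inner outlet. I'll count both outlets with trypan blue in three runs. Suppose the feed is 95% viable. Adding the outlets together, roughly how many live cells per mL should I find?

Let's start with what the outlet cells experience that the feed cells don't. We have 1 mL/min through 0.12 mm², so they travel at about 0.14 m/s and spend under three seconds in the spiral. Wall shear stress is roughly 4 Pa, whereas rupturing CHO cells in so brief a pass would take far higher stresses, roughly tens to hundreds of pascals. The channel is also eleven cell diameters deep, and contact with the cleaned polymer is too short for appreciable leaching. Burst cells would escape a viability percentage, but we expect very few, and our absolute count would register their loss.

Next, does the syringe deliver the concentration we counted? These cells settle at roughly 0.5 mm/min, which could matter after a long wait. With freshly mixed feed and a run of a few minutes, the error should be comparable to counting scatter.

So we should find about 9.5 million live cells per mL in the combined outflow, still about 95% viable. Focusing will enrich the inner outlet at the outer's expense, but because their volumes are equal, the pooled concentration is the average of the two readings. The readings themselves should sum to about 19 million per mL.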